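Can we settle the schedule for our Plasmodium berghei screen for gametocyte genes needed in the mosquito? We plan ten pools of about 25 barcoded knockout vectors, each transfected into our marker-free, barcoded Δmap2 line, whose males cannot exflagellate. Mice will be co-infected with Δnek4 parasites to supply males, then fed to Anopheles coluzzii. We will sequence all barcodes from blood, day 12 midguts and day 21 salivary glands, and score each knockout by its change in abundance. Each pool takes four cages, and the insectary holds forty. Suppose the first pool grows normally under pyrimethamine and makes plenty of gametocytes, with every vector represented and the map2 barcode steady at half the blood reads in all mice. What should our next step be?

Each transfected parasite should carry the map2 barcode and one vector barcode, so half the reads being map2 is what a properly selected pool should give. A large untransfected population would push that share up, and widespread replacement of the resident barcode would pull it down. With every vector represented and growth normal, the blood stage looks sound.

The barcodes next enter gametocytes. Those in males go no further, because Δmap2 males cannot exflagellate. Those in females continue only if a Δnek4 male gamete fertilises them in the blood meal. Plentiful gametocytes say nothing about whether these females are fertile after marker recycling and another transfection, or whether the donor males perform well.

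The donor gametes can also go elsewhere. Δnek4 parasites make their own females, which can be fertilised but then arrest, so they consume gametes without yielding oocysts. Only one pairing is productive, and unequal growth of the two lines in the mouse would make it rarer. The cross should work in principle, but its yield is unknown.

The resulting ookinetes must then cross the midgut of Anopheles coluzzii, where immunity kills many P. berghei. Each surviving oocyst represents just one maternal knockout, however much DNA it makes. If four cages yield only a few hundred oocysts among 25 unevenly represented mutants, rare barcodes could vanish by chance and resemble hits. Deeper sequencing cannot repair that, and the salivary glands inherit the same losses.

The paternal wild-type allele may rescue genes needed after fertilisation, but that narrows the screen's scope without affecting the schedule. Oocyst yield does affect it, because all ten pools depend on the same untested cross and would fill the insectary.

All ten also carry the map2 deletion onward into oocysts and sporozoites. Is it harmless there? Its male defect does not exclude a later role, and normal blood growth cannot address one. The father supplies an intact copy, but meiosis separates the alleles, and I cannot assume that genomes inheriting the deletion do equally well.

If they do, map2 should still account for about half the reads in mosquitoes. Even a severe bottleneck would preserve that, because every oocyst starts with both kinds of barcode in equal amounts. A falling share would instead point to a disadvantage of the background, which could distort the knockout scores. Reasoning identifies this as a risk but cannot establish that it happens, or how strongly.

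I would take only the first pool through the Δnek4 cross to day 21 and calculate the map2 fraction separately for each cage's midguts and glands, counting oocysts along the way. The other nine should go ahead in this line only if the fraction stays near half with little scatter. Otherwise I would change the female donor, with Δhap2 as the first candidate. I am confident that validating the background is worth three weeks.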